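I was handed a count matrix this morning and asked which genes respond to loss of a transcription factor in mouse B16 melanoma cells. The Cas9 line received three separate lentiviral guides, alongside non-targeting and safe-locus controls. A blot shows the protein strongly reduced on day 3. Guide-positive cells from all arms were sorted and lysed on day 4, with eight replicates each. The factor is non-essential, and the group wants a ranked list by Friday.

Could the response have faded before collection? That worry applies to dividing pools left for a week or more, when functional cells may have taken over or knockouts adapted, even with sorting and a non-essential gene. Reports are mixed, so with a late, flat result I would check by sampling earlier.

But these cells were lysed on day 4, just after the protein fell. That is the harvest I would have requested, so no new one is needed. I'll run the usual differential expression against the controls, confirm that the guides agree, and send the ranking.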